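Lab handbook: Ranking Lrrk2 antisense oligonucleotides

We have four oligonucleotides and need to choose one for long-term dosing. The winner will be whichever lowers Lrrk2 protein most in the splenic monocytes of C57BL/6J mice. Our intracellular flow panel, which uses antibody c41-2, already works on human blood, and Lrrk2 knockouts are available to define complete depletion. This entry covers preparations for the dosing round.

Each reading combines background with Lrrk2 staining. Cultured mouse macrophages hold about one-fifth of human levels, so even untreated wild types may resemble knockouts, making knockdown unrankable.

1. Order unmutated mouse Lrrk2 BAC transgenics (JAX 012466) for dosing, because their native promoter drives roughly human levels.
2. Pilot them beside knockouts and nontransgenic littermates, because the supporting evidence is limited.
3. Subtract the same-run knockout median from each monocyte median to remove background, then calculate knockdown as 1 − treated/vehicle.
4. Label the ranking as obtained under overexpression, because native responses may differ.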